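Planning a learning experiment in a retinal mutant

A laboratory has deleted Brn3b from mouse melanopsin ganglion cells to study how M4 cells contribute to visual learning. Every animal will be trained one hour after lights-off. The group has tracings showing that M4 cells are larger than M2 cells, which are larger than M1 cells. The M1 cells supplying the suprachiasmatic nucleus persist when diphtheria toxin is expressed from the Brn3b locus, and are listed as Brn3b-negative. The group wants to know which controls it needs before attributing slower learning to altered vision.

The design needs a circadian control, because deletion may also weaken the cells that set the clock. Surviving ablation shows only that a cell made less than a lethal amount of toxin. It may still make enough Brn3b to depend on it. Work through these steps before training begins.

1. Measure expression, since everything else rests on it. In controls, label cells retrogradely from the suprachiasmatic nucleus and perform fluorescent in situ hybridization. Record each cell's mean intensity minus background, using knockout tissue to check specificity. If a sensitive assay finds nothing, expect no direct effect.

2. Rank the subtypes by expression and identify traits that follow. Brn3b, soma size and arbor size all decline from M4 to M1. Predict that deletion makes expressing M1 cells smaller still, even though they are already the smallest. Stratification and electrical properties may change little.

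3. Record position and compare matched retinal regions, checking for larger changes where normal expression is higher. Confirm subtype by stratification and markers.

4. Record wheel running for three weeks under a 12:12 cycle at 100 lux, and analyze the last eight days. Expect a lower chi-square periodogram peak, earlier and more variable onsets, and a higher light-phase fraction, calculated as light-phase counts divided by total counts. Mutants should still entrain, with similar period and total activity, so a pass-or-fail score would miss the deficit.

5. Count cells to separate altered properties from cell loss.

If entrainment is weaker, a fixed training hour may catch the genotypes in different states of arousal. Schedule sessions relative to each animal's activity onset, and retain rhythm quality as a possible explanation for slower learning.

The evidence comes from one factor and small samples, and sublethal toxin expression is an inference, so estimate magnitudes with a pilot. Assigning an effect to gene loss in one pathway requires projection-restricted deletion.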